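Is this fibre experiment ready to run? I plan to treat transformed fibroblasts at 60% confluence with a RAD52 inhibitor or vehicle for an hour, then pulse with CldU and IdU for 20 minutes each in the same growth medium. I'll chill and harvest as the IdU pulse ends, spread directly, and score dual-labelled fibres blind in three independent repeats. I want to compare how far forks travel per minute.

Best answer: A fibre looks equally long whether one labelled strand or two run through it, and that matters whenever a persisting signal is taken to mean that nothing was removed. After hours of hydroxyurea, RAD52-inhibited forks appear to lose one nascent strand while keeping full-length tracts, and it takes S1 nuclease to expose the loss.

That mistake requires an experiment about what survives after labelling. Yours has no stall or chase, and asks only how far synthesis went, which one strand marks as well as two.

Go ahead with direct spreading. Keep the pulse times exact, convert IdU lengths to kilobases with your usual stretching factor, divide by 20 minutes, and compare the medians across your three repeats.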